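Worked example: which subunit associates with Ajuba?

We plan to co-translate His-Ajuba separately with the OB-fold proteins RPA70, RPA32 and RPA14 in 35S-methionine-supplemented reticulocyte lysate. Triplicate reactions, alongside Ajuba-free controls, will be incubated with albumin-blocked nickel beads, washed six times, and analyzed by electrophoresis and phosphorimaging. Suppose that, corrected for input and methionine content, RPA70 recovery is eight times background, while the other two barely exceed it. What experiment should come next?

Let's start with what the phosphorimager sees, which is labelled methionine in newly made protein at a given position on the gel. Ajuba is labelled too, but at roughly 60 kDa it should resolve from RPA70, and we have corrected for input and methionine content. So the eightfold signal means more RPA70 stays on the beads when Ajuba is present.

What would we see if there were no specific association? If RPA70 simply stuck to nickel beads, it would also appear in the Ajuba-free reactions, and that is the background we have exceeded eightfold. If tagged Ajuba grabbed OB folds indiscriminately, RPA32 and RPA14 should come down too. They would need to show a good fraction of RPA70's enrichment to support that explanation, and they barely move. General stickiness is therefore a poor fit.

We should also consider a bridge, since RPA70 is the strongest nucleic acid binder of the three and the lysate contains RNA, template and other proteins. A nucleic acid bridge would need Ajuba to hold the same strand through six washes. We have no particular reason to expect that, and a nuclease-treated sample is easy to include in the next round. Meanwhile, RPA32 and RPA14 may fold less well alone, so we shouldn't exclude minor contacts in the assembled trimer, though that takes nothing away from the positive result.

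We can take RPA70 as the subunit that associates with Ajuba, and next map the region responsible. We co-translate His-Ajuba with RPA70 fragments cut at domain boundaries: the N-terminal OB fold F, the central DNA-binding folds A and B, and the C-terminal fold C, plus the complementary deletions. We keep full-length RPA70, Ajuba-free controls and the same corrections, choosing gels that separate each fragment from Ajuba. A region that binds alone, and whose deletion abolishes recovery, locates the site. Purified proteins can then establish whether the contact is direct.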